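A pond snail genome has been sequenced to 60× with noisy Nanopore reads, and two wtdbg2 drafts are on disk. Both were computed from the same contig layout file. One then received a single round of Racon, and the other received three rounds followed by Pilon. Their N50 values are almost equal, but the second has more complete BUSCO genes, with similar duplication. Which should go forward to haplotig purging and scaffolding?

Seeds determine which read overlaps are detected, overlaps determine the layout, and the layout determines which regions are assembled and where contigs end. It follows that runs seeded with ordinary and homopolymer-compressed k-mers can hold different genes and joins, which can make them worth merging.

These drafts descend from one layout, so they contain the same regions and the same breaks. Their BUSCO difference must come from base accuracy, since consensus errors disrupt gene prediction. Neither can bridge a gap in the other. Take the better-polished, higher-scoring draft forward.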